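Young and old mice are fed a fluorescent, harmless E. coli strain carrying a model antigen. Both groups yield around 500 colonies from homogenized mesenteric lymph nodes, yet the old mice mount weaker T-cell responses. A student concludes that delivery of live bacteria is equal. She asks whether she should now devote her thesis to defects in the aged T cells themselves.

**1. Has she ruled out a difference in delivery?**

No. Bacteria caught on the capsule or in adjoining lymphatics grow on plates too, and can account for hundreds of colonies. Equal totals could conceal entry in young mice and almost none in old mice.

**2. What should she measure before committing?**

She should repeat the cultures and reserve additional mice of each age for histology, leaving the tissue around their nodes attached. After staining sections from several depths for B220, CD3 and nuclei, she should scan their full area at about 40×. Every intact bacterium is assigned to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. She then compares the number and proportion in lymphocyte zones, animal by animal.

**3. How would the answer steer her thesis?**

If bacteria remain peripheral only in old mice, delivery is still a candidate explanation. Similar interior counts with positive cultures make later steps, including T-cell function, more reasonable targets. Either finding covers only the day sampled, and very few sightings call for more sections.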